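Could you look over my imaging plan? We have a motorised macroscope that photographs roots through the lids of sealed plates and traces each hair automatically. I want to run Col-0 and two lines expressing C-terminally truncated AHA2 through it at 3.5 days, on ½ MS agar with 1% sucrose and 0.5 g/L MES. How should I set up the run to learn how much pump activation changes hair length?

The natural first move is to image plenty of those plates and compare means. Expect shorter hairs in the truncation lines, however accurate the tracing, because their roots acidify that weakly buffered agar. On 10 mM MES, their hairs are longer than Col-0's.

Load plates of both buffer strengths, starting at pH 5.7 with potassium matched. Trace fully grown hairs at one seedling age, and test the genotype-by-buffer interaction using plates as replicates. If the gap narrows or flips, report both results and call the phenotype dependent on buffering.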